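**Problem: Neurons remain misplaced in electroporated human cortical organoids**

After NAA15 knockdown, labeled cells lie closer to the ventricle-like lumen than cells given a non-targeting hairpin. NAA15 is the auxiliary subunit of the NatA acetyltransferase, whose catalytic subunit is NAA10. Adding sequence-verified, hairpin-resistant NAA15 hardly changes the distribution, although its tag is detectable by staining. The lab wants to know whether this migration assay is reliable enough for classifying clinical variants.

**First action.** Repeat the rescue with NAA10 and resistant NAA15 delivered together. Keep the hairpin until you have that result.

**Likely reason.** Added NAA15 must assemble with NAA10 to restore NatA. The available NAA10 may be insufficient despite never being targeted, and tag staining cannot distinguish assembled protein from idle or aggregated protein. An unsuccessful NAA15 add-back therefore does not demonstrate off-target activity.

**Procedure.**

1. Express NAA15 in cultured cells with and without NAA10, then blot total lysate and the soluble fraction. Look for aggregation or for stabilization by the partner.
2. Within each organoid batch, electroporate the non-targeting control and four hairpin mixes containing empty vector, NAA15, NAA10 or both. Choose promoters with the same cell specificity and timing.
3. Deliver NAA10 and the pair without the hairpin to see whether overexpression disturbs positioning.
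4. Adjust NAA15 in narrow increments while supplying NAA10. Adopt the lowest fully effective amount, since modest dose changes can separate partial from complete rescue.
5. Fix the organoids when controls have clearly migrated but before delayed cells can catch up. Determine that interval in your own cultures.
6. Compare every rescue with both the knockdown and the control. Correction by the pair, and by neither protein separately, indicates a specific defect whose rescue depends on the partner.
7. Check that NAA10 knockdown misplaces cells similarly. To ask whether acetylation is needed, use inactive NAA10 in the paired mix.

**Before classifying variants.** Establish wild-type rescue, then test each variant with NAA10 at comparable protein levels. Assay solubility and enzymatic activity independently, because abundant partner can make an unstable variant appear normal.

**Caution.** This remedy rests on small experiments with one other complex in mouse tissue, and subunit imbalance is an inferred cause. Steps 1 and 2 test whether it applies to your organoids.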